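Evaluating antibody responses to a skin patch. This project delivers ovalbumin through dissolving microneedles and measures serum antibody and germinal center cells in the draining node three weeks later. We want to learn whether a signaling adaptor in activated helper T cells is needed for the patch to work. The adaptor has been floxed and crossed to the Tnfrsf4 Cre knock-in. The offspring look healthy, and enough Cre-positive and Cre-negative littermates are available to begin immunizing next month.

Use these animals as marrow donors. Their Cre is also extensively active in normal epidermis and follicles, exactly where the patch is applied. Altered keratinocytes could change the response in the node, and a littermate comparison would attribute that to T cells.

1. Pass one Cre copy through the dam, because sires often transmit recombined alleles. Add a Rosa26 reporter to trace recombination.
2. Image the reporter in untreated skin from the patch site. An OX40 antibody can miss cells that have already recombined.
3. Assay the adaptor allele in sorted keratinocytes and T cells. Only one floxed gene and reporter imaging support this precaution, and sensitivity varies between alleles. Intact mice may do if keratinocytes retain the gene or losing it demonstrably leaves the response unchanged.
4. Expect a substantial deleted band in ear notches, since they are rich in epidermis. This pattern is inferred, so judge germline deletion from sorted B cells and Cre-negative littermates before culling anything.
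5. Make the essential comparison in irradiated, Cre-negative recipients bearing a congenic marker. One group receives Cre-positive flox/flox marrow, and the other receives Cre-positive marrow with normal adaptor alleles. Both then have unmodified keratinocytes and matched Cre exposure.
6. Leave eight to twelve weeks for reconstitution, and verify donor chimerism before patching.
7. Choose Rag-deficient recipients if residual host T cells might supply the missing help. To rule out other marrow lineages, transfer purified T cells in large numbers, which limits activation by lymphopenia. Rag-deficient recipients of T cells also need wild-type B cells to make antibody.
8. Immunize mutant and control recipients of wild-type marrow as well, to expose any epidermal contribution.
9. Credit T cells only when the antibody difference tracks the donor. If it tracks the recipient, investigate the skin, remembering that this driver remains unmapped in most other organs.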